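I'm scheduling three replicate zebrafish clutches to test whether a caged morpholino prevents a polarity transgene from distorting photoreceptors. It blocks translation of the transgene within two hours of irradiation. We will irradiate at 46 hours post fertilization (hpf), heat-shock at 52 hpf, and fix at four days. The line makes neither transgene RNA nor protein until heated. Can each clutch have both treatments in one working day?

A six-hour gap between stopping synthesis and needing an effect would often be too short, because cells go on using what they have already made. With the native polarity proteins of photoreceptors, you would uncage near 30 hpf for differentiation at 52 hpf. Even a ten-hour lead does little, probably because old protein must decay, and the knockdown looks falsely ineffective.

That wait requires an existing pool, however, and your transgene has supplied none by 46 hpf. The remaining delay, for release and binding, fits comfortably within your six hours. The morpholino will be ready when the first transcripts appear.

So keep the one-day schedule. Irradiate each clutch in the morning and heat-shock it six hours later, along with its usual unirradiated siblings, then fix both groups at four days.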